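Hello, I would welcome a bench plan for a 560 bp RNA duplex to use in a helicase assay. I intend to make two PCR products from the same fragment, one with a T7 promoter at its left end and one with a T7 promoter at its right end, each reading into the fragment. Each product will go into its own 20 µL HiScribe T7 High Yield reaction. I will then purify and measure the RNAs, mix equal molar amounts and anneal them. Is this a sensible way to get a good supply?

Yes, your plan is sound. There is a known yield penalty when two T7 promoters face each other across one target copy and both strands are transcribed in one tube. For targets of about 120–1,500 bp, that arrangement gives roughly three to seven times less duplex than outward-facing promoters with a copy each.

Each of your templates has just one promoter and its own tube. No polymerase can meet another coming the opposite way, and you set the strand ratio and pairing conditions yourself. Whether the penalty stems from collisions or from poorly matched strands, your procedure avoids its source.

1. Amplify and purify the two PCR products as you normally would.
2. Set up one 20 µL reaction for each, following the kit instructions, and incubate for two hours at 37°C.
3. Add 2 U of TURBO DNase to each tube and incubate for 20 minutes at 37°C to remove the template.
4. Purify the strands separately, so that leftover nucleotides do not inflate the absorbance. Do not add RNase T1 at this stage, because it digests single-stranded RNA.
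5. Measure each strand at 260 nm, using about 40 µg/mL per absorbance unit for single-stranded RNA. Convert to molar concentration with each strand's molecular weight.
6. Combine equal molar amounts in an RNase-free annealing buffer, such as 10 mM Tris at pH 7.5 with 50 mM NaCl and 1 mM EDTA. Leave out magnesium, which promotes RNA cleavage at high temperature.
7. Heat to about 90°C for two minutes, then let the mixture cool slowly to room temperature.
8. Run your usual native gel of the finished duplex, and freeze the stock in aliquots.

If you need a larger supply, add reactions for both strands. Order the primers and go ahead with the two separate transcriptions.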